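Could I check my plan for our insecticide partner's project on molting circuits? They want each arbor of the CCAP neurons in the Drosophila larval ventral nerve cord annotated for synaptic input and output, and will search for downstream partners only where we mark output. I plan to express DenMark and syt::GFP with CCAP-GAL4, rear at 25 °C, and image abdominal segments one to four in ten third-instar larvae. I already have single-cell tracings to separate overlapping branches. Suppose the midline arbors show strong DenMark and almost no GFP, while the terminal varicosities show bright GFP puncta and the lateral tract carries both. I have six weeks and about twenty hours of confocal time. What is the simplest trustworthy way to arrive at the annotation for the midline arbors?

It is tempting to mark the midline arbors as input only, but our partner would then never look there, so we need to know whether faint GFP really excludes output.

We can set aside overlapping branches, given the tracings, and failed expression, given the bright terminals. Overexpressed DenMark can spill into axons, which might explain the mixed lateral tract, but strong midline enrichment still supports dendritic character.

What sets GFP brightness, though? It reflects how many tagged vesicles accumulate, after delivery, capture and removal. Large varicosities could collect most of the reporter while small release sites on fine branches remain nearly invisible. Insect dendrites often carry output synapses, and nothing in our images would exclude them. More larvae would repeat that blind spot, while stronger expression could blur the distinction through mislocalization.

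We therefore need to look for release sites themselves. The existing electron microscopy volume of the larval nervous system shows them without costing confocal time, and our tracings should help us identify the cells. It is from a first instar, however, so an absence there would not settle the third. An active zone marker covers that gap, and one cross fits within six weeks.

So let's cross CCAP-GAL4 to fluorescent Brp-short with a membrane label, spend most of our twenty hours on the midline in those four segments, and inspect the matching arbors in the volume while the flies develop. We should count only puncta inside the arbor that also stain for endogenous Brp, since the reporter can aggregate.

We would mark reproducible sites as mixed input and output. Otherwise we would write "predominantly input, output not excluded" and ask that those arbors stay in the search, because peptides can be released without active zones. We can be fairly confident of input, but sparse output seems at least as likely as none.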